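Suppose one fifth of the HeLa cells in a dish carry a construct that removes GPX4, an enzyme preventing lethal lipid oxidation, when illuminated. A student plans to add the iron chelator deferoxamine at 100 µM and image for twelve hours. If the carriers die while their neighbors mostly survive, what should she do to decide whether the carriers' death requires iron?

She should compare vehicle, deferoxamine and the membrane-permeable chelator 2,2′-bipyridyl, using 100 µM of each chelator, with and without light.

**Why add a second chelator?** In this HeLa system, deferoxamine inhibits only spread, while bipyridyl also rescues carriers. Deferoxamine alone would falsely suggest iron independence.

**How should she count?** She should identify carriers before illumination and tally them apart from neighbors, because totals hide who was saved.

**Why keep deferoxamine on the plate?** Labs obtain differing results, so she needs her own comparison. She should continue with whichever chelator protects her carriers.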